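It would be a mistake to read "replicated in new listeners" as proof that one neural network layer best matches a hearing region of the brain. A metric that reweights the network's features can consistently pick one layer, while a metric that doesn't consistently picks another. Adding listeners never tests the metric.

More broadly, repetition says nothing about a source of variation that all the repeats hold constant.

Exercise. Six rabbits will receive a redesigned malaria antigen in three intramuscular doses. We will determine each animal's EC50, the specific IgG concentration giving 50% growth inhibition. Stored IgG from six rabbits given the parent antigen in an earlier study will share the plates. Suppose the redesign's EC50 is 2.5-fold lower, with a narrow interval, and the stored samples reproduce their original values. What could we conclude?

Solution. Rabbits are the listeners here, and their cohort is the metric: common to a whole group, and therefore invisible in its spread. We could conclude that these particular antibodies are more potent and that the assay seems steady. Crediting the redesign would go too far. An unchanged vaccine can give EC50s two- to threefold apart between cohorts, despite normalization to specific IgG. This rests on few animals, and nobody knows the cause or which cohort will be favored.

Imaging researchers can rescore their existing data, but we need new animals, because stored IgG carries its cohort's potency into every assay. Label the result exploratory. Randomize one batch among redesign, parent and negative control, immunize and bleed them together, and report the concurrent EC50 ratio with its interval. Keep the archive out of that calculation. Since it has passed the drift check, any gap between it and the fresh parent group would suggest a cohort or vaccine-lot effect.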